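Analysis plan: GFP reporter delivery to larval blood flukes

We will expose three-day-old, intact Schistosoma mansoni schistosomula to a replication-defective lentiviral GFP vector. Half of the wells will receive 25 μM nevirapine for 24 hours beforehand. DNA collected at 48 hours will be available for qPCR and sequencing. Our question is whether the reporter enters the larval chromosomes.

Nevirapine will not decide the outcome. We expect roughly equal provirus signals with and without it, because antiretrovirals, even those needing no activation, can leave the signal undiminished in these larvae despite integration. Evidence for this is limited, so we will retain the arm as exploratory and check both stocks in mammalian cells.

The primary comparison will be DNase-treated vector against a matched dose heated at 65°C for two hours. We will measure early and late cDNA, then preamplify between vector and host retrotransposons with two independent anchor sets. Relative provirus will be preamplified vector copies divided by copies in equally diluted, unamplified DNA.

Sequenced junctions must contain the vector end and at least 30 uniquely mapped host bases at mapping quality 30. We will remove duplicates, merge sites within 250 bases, and separately report authentic junctions, where the long terminal repeat's final CA meets host DNA.

We will conclude that transduction occurred if heating reduces the signals to near background and authentic junctions are present. Otherwise, we will investigate plasmid carryover and unintegrated DNA. GFP expression requires its own assay.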